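Dear student,

Staining for NG2 alongside a division marker is meant to count the dividing precursors of the brain's myelin-making cells. But microglia, the resident immune cells, can also stain for NG2 when they divide. Irradiation makes more of them divide, so their response gets added to the precursors' total.

Similarly, the fluorescent reporter Pitx3-eGFP is used to collect dopamine neurons, yet it also lights up neurons with little dopamine machinery. Pool the sorted cells from adult midbrain, and dopamine neurons acquire their neighbours' transcripts. Each label reaches further than its reputation, and the intended cells get the credit. Now consider your project.

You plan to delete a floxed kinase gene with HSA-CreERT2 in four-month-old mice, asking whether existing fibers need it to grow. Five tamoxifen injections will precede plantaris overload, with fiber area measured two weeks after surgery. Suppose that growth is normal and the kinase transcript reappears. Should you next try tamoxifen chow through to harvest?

That would mean trusting a cell-type label in a tissue whose cells are changing state, when others may qualify for it. Overload is your irradiation: it rouses satellite cells, the muscle's stem cells, whose progeny turn on the HSA skeletal actin promoter as they differentiate. If they need the kinase to fuse, growth could falter and you would blame the fibers. And whereas a microscopist can exclude a miscounted cell, you cannot undo a deletion.

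Trust this driver as fiber-specific only while satellite cells are quiescent. Dosing during overload appears to delete in their progeny too, probably before fusion. Keep your injections on days −18 to −14, give none afterwards, and confirm deletion in unoperated muscle. Since laboratories' results are mixed, test sorted myogenic cells, including differentiating ones, for recombination on days 3–7. Then measure re-expression inside fibers by in situ hybridization. If it is substantial, your negative result is inconclusive, and you can add chow in a separate group, interpreted as deletion in both fibers and progenitors.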